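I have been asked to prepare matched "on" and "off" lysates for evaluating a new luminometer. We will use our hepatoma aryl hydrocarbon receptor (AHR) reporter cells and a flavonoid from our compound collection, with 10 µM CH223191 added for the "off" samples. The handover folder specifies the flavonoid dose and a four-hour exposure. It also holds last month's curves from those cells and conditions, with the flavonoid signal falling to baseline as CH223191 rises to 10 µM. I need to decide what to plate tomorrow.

My first thought is whether I can count on the "off" samples being off. I could not assume so from molar excess alone. SU5416 at 100 nM generally reads almost as high with 10 µM CH223191 as without it in short hepatoma assays, and yet it depends on AHR. Other labs' experience is mixed, so anyone using that pair should check it with a TCDD control alongside. With an untested agonist, I would titrate both compounds and turn to receptor-deficient cells if blockade were weak.

The folder settles the matter for this flavonoid. It has already been calibrated against the antagonist in these cells, at my dose and exposure time, and it is sensitive. I have no reason to repeat that work or order knockout cells.

Tomorrow I will plate for four groups: vehicle, flavonoid, antagonist and both, all with equal DMSO. I will lyse four hours after dosing and calculate (combination − antagonist alone) / (agonist alone − vehicle) on our current reader. I expect a value near zero, and then I can aliquot the lysates for the evaluation.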